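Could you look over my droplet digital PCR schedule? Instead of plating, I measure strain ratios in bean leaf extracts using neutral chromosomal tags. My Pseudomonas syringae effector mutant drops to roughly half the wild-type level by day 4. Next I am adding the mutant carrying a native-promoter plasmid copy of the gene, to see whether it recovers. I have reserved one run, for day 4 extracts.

Reserve runs for days 7 and 14 too, and make the late-plateau harvest your primary endpoint. Plasmid rescue can lag well behind the defect, and precise counting cannot detect recovery that hasn't happened yet. Mix each test strain 1:1 with wild type, and divide every leaf ratio by its inoculum ratio. Compare the logs within each day: rescue means the plasmid strain significantly exceeds a mutant that remains attenuated. Support for these particular days is limited, so confirm by plating wild type that your final harvest falls well into the plateau.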